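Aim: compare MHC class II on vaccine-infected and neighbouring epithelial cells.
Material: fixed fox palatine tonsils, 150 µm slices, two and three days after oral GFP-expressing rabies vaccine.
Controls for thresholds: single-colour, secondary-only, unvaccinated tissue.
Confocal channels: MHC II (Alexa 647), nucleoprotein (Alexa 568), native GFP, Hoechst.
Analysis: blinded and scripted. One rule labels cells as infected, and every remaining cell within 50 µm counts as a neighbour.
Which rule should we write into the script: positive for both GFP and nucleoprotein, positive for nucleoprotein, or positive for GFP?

Every nearby cell that fails the rule becomes a neighbour, so a strict rule does not discard doubtful cells. It moves them into the comparison group. Because infected cells tend to cluster, missed ones will often lie within 50 µm and blur any difference in MHC II.

Requiring both markers therefore offers less safety than it seems to, since it inherits the misses of each. Which marker alone should miss fewer cells?

Native GFP reports viral gene expression and needs no antibody penetration. However, it is soluble, can leak from damaged cells, and may dim with fixation, all in a channel where tonsil tissue is autofluorescent. Unvaccinated tissue sets a threshold against false positives but cannot reveal infected cells that fall below it. A GFP rule risks selecting intact, strongly expressing cells, whose MHC II may be unrepresentative.

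Nucleoprotein is abundantly expressed, concentrates in cytoplasmic inclusions, and gains signal from indirect staining. It should be the more dependable marker in weakly infected or deteriorating cells.

Could it label cells that merely picked up inoculum or debris? That is possible, but after two to three days, substantial cytoplasmic signal in epithelial cells more plausibly reflects infection, and scavenging is mainly a concern for phagocytes. Bleed-through and nonspecific binding are already covered by the single-colour, secondary-only and unvaccinated controls.

What about the thickness? Antibodies may not reach the centre of a 150 µm slice, leaving infected cells there unlabelled. Choosing GFP would not rescue the comparison, because MHC II detection also depends on antibody access. GFP can, however, expose the problem in the stacks already planned, since green cells lacking nucleoprotein would become more frequent with depth. If they do, limit the analysis of both groups to the depths before that rise. If they do not, keep the full imaged depth.

Write the rule as positive for nucleoprotein, regardless of GFP.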